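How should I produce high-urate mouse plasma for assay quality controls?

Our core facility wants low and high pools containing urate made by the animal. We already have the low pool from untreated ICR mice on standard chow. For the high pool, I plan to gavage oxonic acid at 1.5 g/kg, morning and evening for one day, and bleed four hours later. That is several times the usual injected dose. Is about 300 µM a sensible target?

Best answer: Probably not, and you could end up with two nearly identical pools. In chow-fed ICR mice, that oral schedule can leave four-hour urate close to saline values even when continued for three days. The size of an injected dose does not tell you what gavage will achieve.

Including 1.5 g/kg inosine with every dose supplies a urate precursor, but expect only around 120 µM. Inhibitor alone can work under other conditions: seven days of oral potassium oxonate at 250 mg/kg daily can raise urate in Kunming mice, with accompanying kidney injury. You would have to establish how much it rises and when.

Outcomes vary between labs, so try a few animals before bleeding a whole cohort. Compare saline, inhibitor, inosine and the combination at about one, two, four and eight hours. Put an aliquot of each plasma straight into ice-cold 5% perchloric acid and measure within a day, with standards running from below baseline to about 300 µM. Choose the harvest time from that curve. If you really need 300 µM, consider spiking the pool.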